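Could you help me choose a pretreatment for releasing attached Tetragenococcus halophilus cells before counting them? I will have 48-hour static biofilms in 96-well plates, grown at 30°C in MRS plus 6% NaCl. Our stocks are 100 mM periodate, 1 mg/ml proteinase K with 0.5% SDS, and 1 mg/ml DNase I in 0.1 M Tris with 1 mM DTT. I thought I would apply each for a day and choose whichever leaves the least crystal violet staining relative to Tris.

Make DNase I your lead candidate, adding 10 µl of your stock directly to each well for 24 hours. Beside it, run wells given 10 µl of the same Tris and DTT without enzyme, so that any effect of DTT is accounted for. Then wash, stain and compare blank-corrected absorbances.

Expect 10 µl of either other stock to deepen the stain. Because the dye reports how strongly material binds it as well as how much remains, that rise cannot be translated into more attached cells, or into an absence of sugars or proteins. If you include those reagents, pair each with its own complete buffer.

Is DNase I sure to release your cells? You can rely on that preparation to lower staining under your conditions. As a way of recovering cells, it is only worth trying, because untreated biofilm keeps growing rapidly and paler wells may reflect slower accumulation. Go ahead with DNase I, and judge release from your counts of cells recovered from treated and buffer-only wells.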